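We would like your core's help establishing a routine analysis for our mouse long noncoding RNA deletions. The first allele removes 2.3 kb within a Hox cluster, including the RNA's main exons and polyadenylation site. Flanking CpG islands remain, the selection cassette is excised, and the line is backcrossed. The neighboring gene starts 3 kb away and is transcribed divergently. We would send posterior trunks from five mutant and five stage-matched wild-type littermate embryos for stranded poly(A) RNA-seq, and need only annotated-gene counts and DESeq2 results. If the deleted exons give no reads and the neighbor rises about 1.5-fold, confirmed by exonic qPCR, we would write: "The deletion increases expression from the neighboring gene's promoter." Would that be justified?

Your design deals with several of the usual alternatives. Excising the cassette removes a foreign promoter, and backcrossing and stage-matched littermates limit background and timing effects. Five embryos per group can reasonably resolve a 1.5-fold change in a well-expressed gene. Dissection boundaries matter for Hox genes, but a systematic shift should also move other posterior markers in the count table.

The harder question is where the extra RNA starts. Removing the polyadenylation site could let any surviving lncRNA transcript run on, and an absence of reads from deleted exons would not exclude that. However, that transcript heads away from the divergent neighbor and lies on the opposite strand, so stranded counts would not confuse the two.

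Transcription coming the other way is different. The deletion lies upstream of the neighbor, brings everything beyond it 2.3 kb closer, and removes any termination or splice signals it held on the neighbor's strand. Hox clusters are densely transcribed, and the retained CpG islands are potential start sites. A transcript beginning there or farther upstream could now cross the deletion junction and continue into the neighbor. Polymerase covers those few kilobases in a couple of minutes, and the product could splice into the neighbor's exons and use its polyadenylation site.

That RNA would survive poly(A) selection, be counted as the neighbor, and amplify in your exonic qPCR. It would need to reach only half the normal transcript's abundance to give the whole 1.5-fold rise with no change at the neighbor's promoter. I don't know that this happens in your allele, but agreement between your two assays cannot exclude it, so the promoter sentence would not be justified.

Send the samples as planned, but let us add stranded coverage and splice junctions across the locus to the routine analysis, aligned to the mutant allele as well. This uses the same reads and should reveal upstream transcription joining the neighbor. From counts and qPCR, write, "The deletion increases steady-state RNA containing the neighboring gene's exons." Attribute the rise to its promoter only if a quantitative, cap-dependent 5′-end assay shows that the extra RNA begins at the normal start site.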